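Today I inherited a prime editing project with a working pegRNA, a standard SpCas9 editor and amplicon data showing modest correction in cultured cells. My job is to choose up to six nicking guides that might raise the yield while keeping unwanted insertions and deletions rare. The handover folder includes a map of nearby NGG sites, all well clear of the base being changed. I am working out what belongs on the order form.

Anything I pick from this map will recognize the starting allele, so both strands could be nicked together. To limit indels, I want a PE3b guide, whose target appears only with editing. Few positions can overlap an edit, and insisting on NGG often excludes them all. I should include NAG, since weak recognition may still give a useful nick.

I'll build the edited sequence and search opposite the pegRNA protospacer for 20-base targets with either PAM, however close the nick. First places go to newly created PAMs and edits within about ten bases of the PAM. Distal mismatches discriminate poorly, and changing NAG to NGG is only partly selective. Spare places go to NGG guides 40–100 bases away.

I can't assume success, because the NAG evidence is slight and one changed base may discriminate imperfectly. Replicate sequencing against untreated and pegRNA-only cells will settle it. A guide must add correction and stay below our indel ceiling, after which the best correction-to-indel ratio wins. Without a qualifier, I'll drop the second nick.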